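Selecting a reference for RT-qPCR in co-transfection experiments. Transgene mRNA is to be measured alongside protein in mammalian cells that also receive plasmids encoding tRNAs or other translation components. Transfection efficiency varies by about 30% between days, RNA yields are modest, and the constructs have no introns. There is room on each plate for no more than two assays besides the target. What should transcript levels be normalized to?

Normalize to a stable endogenous gene, and use your second assay for a co-transfected reporter, treated as another outcome. Supplying a scarce tRNA can raise a reporter's translation and possibly its mRNA level, so dividing by it could hide your target's response. Codon content can't establish neutrality: in HEK293 cells, tRNA-Thr(UGU) raises protein output from codon-optimized GFP that nearly lacks its matching codon.

1. Include a fixed amount of a distinct reporter, such as GFP or luciferase, at 5 to 10% of total DNA, ideally with the target's promoter. Keep total DNA constant with empty vector.
2. Choose the endogenous gene by testing a few, such as HPRT1, TBP and GAPDH, on equal RNA inputs. Keep one that varies by less than about half a cycle across conditions.
3. Digest with DNase in solution, because your primers can't distinguish plasmid from cDNA. No-RT controls should come up at least five cycles later, preferably more. About 100 to 200 ng of RNA per reverse transcription is usually plenty.
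4. Compare each treatment with its same-day control across at least three transfections, which handles your variation between days.

Many treatments will leave the reporter alone, so titrate each without the target and inspect the reporter to endogenous ratio. Use the reporter to correct for transfection efficiency only if that stays flat.

For protein output per transcript, divide protein normalized to total protein by mRNA normalized to the endogenous gene, from the same transfection. Transfection efficiency then cancels out.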